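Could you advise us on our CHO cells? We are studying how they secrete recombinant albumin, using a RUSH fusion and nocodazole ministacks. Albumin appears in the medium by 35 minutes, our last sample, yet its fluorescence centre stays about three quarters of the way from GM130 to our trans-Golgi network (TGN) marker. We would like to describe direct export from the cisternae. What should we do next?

Hold that claim, because one quarter cis cargo plus three quarters TGN cargo would give the same reading. Start by sampling to 60 minutes or later, once the ER has cleared, to see whether albumin reaches the TGN marker. Then use immuno-EM at 35 minutes to look for distinct cis and TGN pools. Also insert a furin site giving a clear size shift. Mostly uncut albumin in lysate and only cut albumin in medium supports TGN transit, provided the microscopy agrees. This rests largely on HeLa work, and not every lab finds it, so check it in CHO.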